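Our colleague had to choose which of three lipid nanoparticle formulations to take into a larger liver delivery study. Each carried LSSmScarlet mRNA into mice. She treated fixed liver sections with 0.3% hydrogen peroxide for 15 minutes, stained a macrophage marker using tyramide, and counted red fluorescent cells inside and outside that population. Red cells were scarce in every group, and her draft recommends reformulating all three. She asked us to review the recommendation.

These slides cannot support rejecting any formulation. The peroxidase block she used, although at the low end of the customary range, can fully quench LSSmScarlet. Good delivery and failed delivery would then look alike, and any cells still visible would overrepresent high expression.

She should take untreated spare sections, skip the peroxide, and label macrophages using a secondary coupled to a far-red dye. Merely diluting the block is no dependable remedy, because a harmless concentration has not been established.

The extent of quenching in fixed liver is uncertain, so she should first image marked fields on three sections, then give one the old protocol, one the new protocol and one buffer alone. After reimaging at the same settings, she can calculate retention as background-subtracted intensity afterwards divided by that beforehand, and check that the new protocol preserves weakly fluorescent cells.

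If only blocked sections remain, she can detect LSSmScarlet with a validated antibody from a different host species than the macrophage primary, provided the epitope survived. The formulations should be ranked only after that recount.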